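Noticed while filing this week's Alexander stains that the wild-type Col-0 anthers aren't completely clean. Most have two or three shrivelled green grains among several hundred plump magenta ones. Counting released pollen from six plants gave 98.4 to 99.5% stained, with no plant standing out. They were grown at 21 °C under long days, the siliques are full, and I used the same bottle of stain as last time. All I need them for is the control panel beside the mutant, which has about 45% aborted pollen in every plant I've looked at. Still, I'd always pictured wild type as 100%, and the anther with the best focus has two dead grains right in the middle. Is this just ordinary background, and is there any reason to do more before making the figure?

Yes, this is ordinary background, and you can go ahead with the figure. Wild-type Col-0 routinely has a few aborted grains, and 98.4 to 99.5% stained across six plants with full siliques is a healthy control. It is nowhere near the mutant's 45% abortion, so there's no need to restain or grow more plants.

Use the anther with the best focus. Two dead grains is typical of what you saw, which makes it a representative image, and they also show that the stain distinguishes aborted from normal pollen. Present it beside the mutant at the same magnification, with matching brightness and colour adjustments and a scale bar.

I'd add a small plot of percentage aborted pollen with one point per plant for each genotype, so that readers judge the difference from the counts. In the legend, give the number of plants and grains scored, and explain that magenta grains contain cytoplasm while the shrivelled green ones are aborted. For the text, something like "Aborted pollen accounted for 0.5 to 1.6% of grains in Col-0 (six plants), compared with about 45% in the mutant" covers it.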